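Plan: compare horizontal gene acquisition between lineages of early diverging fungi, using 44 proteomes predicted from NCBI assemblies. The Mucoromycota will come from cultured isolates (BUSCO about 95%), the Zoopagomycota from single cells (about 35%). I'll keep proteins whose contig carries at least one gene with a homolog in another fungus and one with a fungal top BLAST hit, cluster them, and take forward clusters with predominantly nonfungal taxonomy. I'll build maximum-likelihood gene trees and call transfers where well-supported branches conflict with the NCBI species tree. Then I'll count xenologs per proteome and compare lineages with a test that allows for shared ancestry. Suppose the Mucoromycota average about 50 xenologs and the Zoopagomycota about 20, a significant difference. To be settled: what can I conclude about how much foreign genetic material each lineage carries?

Your counts depend on how much of each genome was recovered. If BUSCO roughly tracks gene recovery, 50 xenologs at 95% completeness implies about 53 per genome, while 20 at 35% implies about 57. The 2.7-fold difference in completeness is enough to explain the whole 2.5-fold difference in counts. Allowing for shared ancestry cannot fix this, because sequencing method coincides with lineage.

Your contig filter probably adds to the bias. A long contig nearly always has a fungal anchor gene, whereas a single-cell fragment of a few kilobases may hold only one or two genes, so a real xenolog can be discarded. Contamination pushes the other way, although that filter should remove most of it. BUSCO can also understate completeness in divergent, reduced parasites, so the corrected figures are only rough.

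You can conclude that you detected fewer xenologs in the Zoopagomycota assemblies, but not that those fungi carry less foreign material. The numbers are compatible with similar amounts, around 55 genes per genome. Compare xenologs as a fraction of proteins passing the contig filter, and degrade the Mucoromycota assemblies to matching completeness and contig lengths before rerunning the pipeline. I would expect most or all of the gap to disappear.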